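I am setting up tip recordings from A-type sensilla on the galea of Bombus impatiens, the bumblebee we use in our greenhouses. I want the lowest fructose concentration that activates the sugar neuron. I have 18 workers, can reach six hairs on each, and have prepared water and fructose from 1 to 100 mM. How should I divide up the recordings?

Choose your hairs before opening the fructose. In Bombus terrestris, hairs 4–6 from the tip fire more to water than hairs 1–3, and those spikes cannot be sorted from the main sugar neuron's. Dissolved sugars can suppress this firing, so blank subtraction or an additive position term removes too much and can inflate the threshold. The evidence is narrow and may not extend to your species.

1. In a few spare workers, apply water to all six positions. Follow with a series of lactose, which does not stimulate the sugar neuron, to see how the background changes with concentration.
2. Fix the quietest positions and use them in every bee. If the terrestris pattern holds, these are hairs 1–3.
3. Present water and then fructose, leaving at least three minutes between contacts.
4. Count main-neuron spikes 0.1–1.1 seconds after contact, dropping the extra spike in doublets under 2.5 ms.
5. Fit `spikes ~ factor(concentration) + (1|bee) + (1|bee:hair)`.
6. Report the lowest concentration significantly above water after multiplicity correction, plus the step below it.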